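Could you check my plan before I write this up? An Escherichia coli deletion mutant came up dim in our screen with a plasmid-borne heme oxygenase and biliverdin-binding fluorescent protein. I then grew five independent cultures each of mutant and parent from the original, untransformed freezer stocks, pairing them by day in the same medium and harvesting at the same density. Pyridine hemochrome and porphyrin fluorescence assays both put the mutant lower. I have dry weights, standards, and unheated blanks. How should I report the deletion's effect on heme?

Go ahead with the ordinary comparison of mutant and parent, and report the ratio from your chemical assays as the effect of the deletion.

A screen like yours can mislead when the confirming assays are also run on cells carrying the reporter. The oxygenase consumes heme and can be made even without inducer, so a deficit in those cells may disappear or reverse once the construct is gone. You grew your assay cultures from untransformed stocks. They never contained the reporter, so it cannot have changed their heme.

Here is how to finish the analysis.

1. Convert the hemochrome spectra to amounts of heme, checking that the readings lie in the linear range.
2. For the fluorescence assay, subtract each unheated blank from its heated sample before applying the standard curve. This removes the contribution of protoporphyrin that was already present.
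3. Divide each amount by the dry weight of the cells assayed. Average any technical repeats so that each culture contributes one value per assay.
4. For each day's pair, calculate d = ln(mutant heme / parent heme), keeping the two assays separate.
5. Find the mean and standard deviation, s, of the five values. The 95% confidence interval is the mean ± 2.776 × s / √5. Exponentiate the mean and both limits to get the ratio and its interval.
6. Show both assays with their individual points. If both intervals lie below one, state that the deletion lowers total cellular heme under these growth conditions. If an interval includes one, report that uncertainty.

In the methods, say that the reporter identified the candidate and that heme was quantified in plasmid-free cells. You need no additional empty-vector cultures or oxygenase blot to support this claim.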